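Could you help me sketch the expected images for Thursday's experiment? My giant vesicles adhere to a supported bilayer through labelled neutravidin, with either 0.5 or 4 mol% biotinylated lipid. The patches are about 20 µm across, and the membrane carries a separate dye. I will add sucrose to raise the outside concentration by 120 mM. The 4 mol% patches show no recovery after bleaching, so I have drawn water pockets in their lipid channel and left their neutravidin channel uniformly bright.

Redraw the neutravidin channel with dark holes at both densities. Bleaching reports thermal motion alone, whereas a growing blister stretches bonds and drives them sideways much more strongly. Even your crowded layer should give way with its bonds intact.

1. Keep the 120 mM step. Blisters need an osmotic pressure jump above roughly c√(k·kBT), with c the bond density, k their stiffness and kBT the thermal energy. Your step should suffice, whereas 25 mM would do little.

2. At 4 mol%, draw small, closely spaced holes around a largely intact centre. At 0.5 mol%, make them larger and more widespread.

3. Enlarge each patch by about the area of its holes. Keep the background even, without prominent rims, and multiply its brightness by initial area divided by remaining adhered area.

4. On Thursday, record both channels from the first seconds and confirm that holes coincide with domes. Integrate the background-subtracted linker signal, since conservation rests on limited evidence. Loss beyond photobleaching suggests breakage.

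Label your sketch as early, because budding and breakage can follow within minutes.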